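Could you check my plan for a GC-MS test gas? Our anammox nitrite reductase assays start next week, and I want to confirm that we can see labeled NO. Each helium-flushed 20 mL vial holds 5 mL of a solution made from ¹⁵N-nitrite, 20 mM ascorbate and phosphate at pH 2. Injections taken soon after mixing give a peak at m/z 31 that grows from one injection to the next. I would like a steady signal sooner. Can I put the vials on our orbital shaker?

Your signal arises because acid converts nitrite to nitrous acid, ascorbate reduces that chemically to NO, and the NO passes into the helium. The peak keeps growing until both reaction and gas transfer have finished. With 5 mL of liquid, mixing will speed the transfer, so go ahead and use the shaker.

Agitation is a concern when the rate depends on active anammox extract, where it has been observed to lower activity for unknown reasons. Your vials contain only acidic buffer, reductant and nitrite. They have no enzyme activity to lose.

Check the crimps first, since any oxygen that enters will consume NO. Shake all vials at the same speed and temperature, along with a nitrite-free blank. Sample replicate vials at increasing times with a helium-flushed, gas-tight syringe, and adopt the shortest time after which the peak stops rising. Vent the used vials in a fume hood.

Choose next week's conditions separately. Once extract is present, begin with shallow, unshaken reactions at pH 6.2 with 1 mM ascorbate, which keeps this chemical reaction from inflating your rates.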